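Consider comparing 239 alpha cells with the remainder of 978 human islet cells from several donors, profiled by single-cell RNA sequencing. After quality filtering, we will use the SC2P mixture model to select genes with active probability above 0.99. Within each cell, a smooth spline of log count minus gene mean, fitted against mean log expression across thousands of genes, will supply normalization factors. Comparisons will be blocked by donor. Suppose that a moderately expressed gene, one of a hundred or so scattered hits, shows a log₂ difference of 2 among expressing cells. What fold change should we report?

Your log₂ difference of 2 corresponds to a ratio of four, so the question is whether the processing has materially distorted it.

A curve fitted separately to each cell could absorb biology along with technical bias. However, it follows only the trend shared by genes of similar mean expression, and your gene sits in a well-populated part of that range. As a rough illustration, if 100 of 5,000 genes all shifted by 2 log₂ units in the same direction and were spread across the range, they would move the curve by about 0.04, changing the ratio by about 3%. Changes in both directions would move it less. Substantial shrinkage would require a large share of similarly abundant genes to shift together, or a gene to sit almost alone at the top of the range, as glucagon or insulin might. Neither describes a moderately expressed gene among scattered hits.

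Selecting on an active probability above 0.99 could also trim low values from the group with weaker expression and narrow the difference. That matters chiefly near the background boundary, so it should have little effect at moderate expression. The selection does define what you are estimating, which is the expression level in cells where the gene is on. Blocking by donor deals with donors contributing different proportions of alpha cells.

You should report approximately fourfold higher expression in expressing alpha cells than in expressing cells among the other 739 islet cells, assuming the contrast is alpha minus the remainder. Describe it as a donor-adjusted ratio of normalized geometric means (log₂ fold change 2), and obtain its interval by raising 2 to the power of the log-scale limits. Give the fraction of cells expressing the gene in each group separately. No correction for the spline is needed.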